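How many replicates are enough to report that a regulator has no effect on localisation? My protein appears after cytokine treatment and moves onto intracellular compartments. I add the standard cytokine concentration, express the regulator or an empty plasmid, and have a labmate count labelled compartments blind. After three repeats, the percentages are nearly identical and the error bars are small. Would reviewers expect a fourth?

Spend your next experiment on lower cytokine doses, and measure how bright each compartment is. Standard doses can induce so much protein that a real inhibitor makes no visible difference. Counting also treats a faint compartment and a brilliant one as equal. Further blinded repeats would preserve both problems.

Run a dilution series in control cells, spanning about three orders of magnitude below your usual concentration, plus zero. Take the lowest dose with trustworthy signal, another on the rising slope and your usual one. At each, compare active regulator, a catalytically dead version and empty plasmid, checking that target expression is comparable.

Locate a few dozen compartments per condition with an independent marker. Using constant, unsaturated imaging settings, subtract background and compute the fractional loss, 1 − (mean with active regulator / control mean), separately for each repeat.

Masking has been documented only narrowly, so your regulator may truly do nothing. Matching intensities along the slope would make that case well. Your present data establish only an unchanged percentage at one concentration.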